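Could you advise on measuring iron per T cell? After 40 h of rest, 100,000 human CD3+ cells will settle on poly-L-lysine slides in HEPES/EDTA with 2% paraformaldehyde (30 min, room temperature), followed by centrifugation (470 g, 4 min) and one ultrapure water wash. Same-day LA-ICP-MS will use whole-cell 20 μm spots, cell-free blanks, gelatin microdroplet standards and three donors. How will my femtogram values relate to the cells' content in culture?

Your values should approximate the cells' iron content in culture, probably a few femtograms each, with at most a modest underestimate.

Fixation does make membranes leaky, so could iron escape? Most is held in ferritin, haem and iron-sulfur proteins, which paraformaldehyde crosslinks in place. The labile pool that could wash out is typically only a few percent of the total. Thirty minutes of fixation, one wash and same-day analysis give little opportunity for further loss, although mobile ions such as potassium would fare badly. EDTA mainly removes adhering extracellular iron.

A 20 μm spot covers the whole cell, so blank-subtracted, gelatin-calibrated signals can be reported as iron per cell and compared across donors.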